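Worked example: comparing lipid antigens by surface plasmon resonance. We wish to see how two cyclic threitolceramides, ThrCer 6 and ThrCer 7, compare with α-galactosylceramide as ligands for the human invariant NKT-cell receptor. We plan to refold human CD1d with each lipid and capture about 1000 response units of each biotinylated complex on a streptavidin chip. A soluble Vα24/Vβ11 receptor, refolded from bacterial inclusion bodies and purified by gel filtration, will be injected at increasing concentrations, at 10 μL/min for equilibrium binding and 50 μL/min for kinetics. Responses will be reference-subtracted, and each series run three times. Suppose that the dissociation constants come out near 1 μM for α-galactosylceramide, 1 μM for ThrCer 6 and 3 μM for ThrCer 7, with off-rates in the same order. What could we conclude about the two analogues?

Let's start with the sizes. CD1d with β2-microglobulin and the soluble receptor are each roughly 50 kDa, so 1000 response units of fully active complex could bind about 1000 units of receptor. If one lipid loaded only half as well, we would get a lower plateau, but the concentration giving half-maximal binding would stay the same. As long as we fit each plateau separately and titrate to roughly 15 to 30 μM, loading differences will not masquerade as affinity differences. Any inactive receptor would scale all three constants together.

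Next we set binding against delivery. With a rough on-rate of 10⁵ per molar per second, micromolar affinity implies off-rates of about 0.1 to 0.3 per second, so equilibrium arrives within tens of seconds. At 10 μL/min, a 1 μM solution supplies about 500 ng of receptor per minute to a surface holding roughly 1 ng, so nothing runs out. Transport and rebinding could slow the apparent kinetics somewhat at this density, but the faster flow reduces that, and neither shifts the equilibrium plateau. They would tend to compress the off-rate differences, so the agreement between the two rankings is reassuring.

Could our one receptor be unrepresentative? Human iNKT receptors vary mainly in CDR3β, which can change overall affinity considerably, while the lipid headgroup is read chiefly by the invariant α chain. Reversing the ranking would require a lipid-specific effect of more than threefold across much of the repertoire, which is unlikely for such close analogues.

We can therefore conclude that both analogues, presented by human CD1d, are good ligands for this iNKT receptor. ThrCer 6 binds about as well as α-galactosylceramide, while ThrCer 7 binds about threefold more weakly, a modest cost of roughly 0.65 kcal/mol, and gives a shorter-lived receptor complex. Their potency in cells is a separate question, since it also depends on uptake and loading.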